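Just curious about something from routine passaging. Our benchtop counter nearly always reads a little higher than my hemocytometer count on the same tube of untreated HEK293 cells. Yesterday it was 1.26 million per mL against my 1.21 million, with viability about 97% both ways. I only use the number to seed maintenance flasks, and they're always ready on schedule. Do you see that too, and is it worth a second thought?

It isn't worth a second thought. I don't count cells myself, but small, consistent offsets between the two methods are common. Yours is about 4%, and a hemocytometer count of 400 to 500 cells carries roughly 5% sampling error on its own.

The steady direction probably reflects a slight difference in chamber volume or in what you and the software accept as a cell. Your viabilities agree and your flasks are ready on schedule, so use whichever is quicker. For experiments where seeding density matters, just stick to one method throughout.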